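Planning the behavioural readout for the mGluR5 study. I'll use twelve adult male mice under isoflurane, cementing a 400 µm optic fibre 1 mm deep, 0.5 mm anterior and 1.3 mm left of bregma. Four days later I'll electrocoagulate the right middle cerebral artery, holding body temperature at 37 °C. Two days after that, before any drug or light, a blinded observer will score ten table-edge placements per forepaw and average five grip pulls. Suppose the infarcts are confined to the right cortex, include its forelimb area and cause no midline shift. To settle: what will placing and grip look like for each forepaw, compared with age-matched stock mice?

Placing and grip tests grew out of rodent work with one-sided lesions, and they quietly rely on crossed control and a healthy opposite hemisphere. My mice have the crossed control, but the fibre sits in the left forelimb motor area, which serves the supposedly good right paw. Could it create a second deficit?

A 400 µm fibre inserted 1 mm displaces about 0.13 cubic millimetres, with a rim of gliosis. The forelimb sensorimotor territory covers roughly several square millimetres, and the fibre's footprint is only a few percent of that. To spoil these coarse tests, I would probably need a substantial haemorrhage, infection or compression, and a clean implant has had six days to settle. It also cannot readily explain a left-paw deficit.

I also wonder about comparing operated animals with stock mice. Two days after a craniotomy, soreness and weight loss could lower grip a little on both sides, but should not produce strongly one-sided placing failure.

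So I expect the left forepaw to miss clearly more placements and grip more weakly than in stock mice, with placing the clearer deficit. The right forepaw should place on nearly all ten trials, with normal or slightly reduced grip. I would attribute that asymmetry to the stroke.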